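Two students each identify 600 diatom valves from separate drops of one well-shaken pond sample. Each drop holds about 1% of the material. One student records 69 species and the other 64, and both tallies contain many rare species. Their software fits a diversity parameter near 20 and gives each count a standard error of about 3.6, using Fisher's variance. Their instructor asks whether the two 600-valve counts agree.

**When does this variance mislead?**
It fails for extrapolated totals, because it levels off at α ln 2, where α is the diversity parameter, however little was sampled. Extrapolating from 1% makes the real standard error about three to five times larger.

**Does that apply here?**
It does not. The instructor is comparing observed counts from equal samples, so Fisher's variance is appropriate.

**Do the counts agree?**
They do. Their difference has a standard error of √(3.6² + 3.6²), about 5, so a gap of five species is ordinary sampling variation.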